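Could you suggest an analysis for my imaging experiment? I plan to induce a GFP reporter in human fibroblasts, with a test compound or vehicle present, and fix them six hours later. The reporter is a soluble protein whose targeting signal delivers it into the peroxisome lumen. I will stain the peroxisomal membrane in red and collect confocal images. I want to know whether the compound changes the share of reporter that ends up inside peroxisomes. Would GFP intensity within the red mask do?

Yes, it would. A mask undercounts recruitment when the protein of interest settles next to the organelle, as tagged RalA does at mitochondria in human cells given CCCP. Your reporter is delivered into the lumen, so the pool you want to measure lies within the outline you are drawing.

Subtract background, make filled peroxisome masks from the red channel, and divide the GFP inside them by total GFP for each cell. Compare that fraction between compound and vehicle across your independent experiments.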